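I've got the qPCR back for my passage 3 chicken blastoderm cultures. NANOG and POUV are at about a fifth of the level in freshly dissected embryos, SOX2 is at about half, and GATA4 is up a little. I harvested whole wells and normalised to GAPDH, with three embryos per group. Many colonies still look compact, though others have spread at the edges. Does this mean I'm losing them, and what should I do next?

You're probably seeing partial differentiation, but the compact colonies may be fine. Whole wells average good and bad cells, and some drop from fresh embryo levels is expected.

1. If you use feeders, run a feeder-only sample, since their GAPDH could exaggerate the drop. If it amplifies, use chicken-specific primers and a second reference gene.
2. Compare picked compact colonies with spreading ones by qPCR, or stain for NANOG or SSEA-1. Positive centres with negative edges mean the culture is worth rescuing.
3. Passage only compact colonies, as small clumps, before they spread. Use fresh growth factors, feed daily and freeze a backup.

Retest at passage 5. Stable NANOG and POUV would be reassuring. If they keep falling as GATA4 rises, rederive with a different serum or feeder batch. If your medium is FGF2 with WNT inhibitors, use STO feeders, as primary mouse embryonic fibroblasts tend to let the cells differentiate, and expect only several passages even then.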